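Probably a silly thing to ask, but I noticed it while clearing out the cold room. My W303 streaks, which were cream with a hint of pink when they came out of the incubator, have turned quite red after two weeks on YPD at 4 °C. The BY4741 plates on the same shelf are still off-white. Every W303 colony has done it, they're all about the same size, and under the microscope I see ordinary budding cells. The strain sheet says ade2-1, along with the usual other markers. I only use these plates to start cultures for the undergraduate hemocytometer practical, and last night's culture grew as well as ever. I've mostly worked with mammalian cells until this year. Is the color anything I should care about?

No, the color is normal for W303, and your plates are fine for the practical.

The ade2-1 mutation blocks a step in adenine synthesis. While there is plenty of adenine in the medium, the cells use that and stay cream. YPD contains only a modest amount, so when it runs low they switch on their own pathway, and the intermediate just before the block accumulates and becomes a red pigment in the vacuole. The color keeps deepening in the cold, and people often refrigerate plates deliberately to make red and white colonies easier to score. BY4741 has a working ADE2 gene, so it stays off-white.

Uniform color, ordinary budding cells and a good overnight culture are just what you would expect from a healthy stock. You don't need to change anything, but a few things are handy to know:

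- Pick a typical red or pink colony to start cultures. An occasional small white one is usually a petite, which has lost the ability to respire and grows slowly. A full-sized white one has usually gained a suppressor or another mutation in the adenine pathway.
- Restreak from the glycerol stock about once a month, growing for two to three days at 30 °C. Store the plates upside down and wrapped in Parafilm so that they don't dry out.
- Dense cultures and their pellets may also look pink, which won't affect the students' counts.
- If you'd prefer cream colonies, add adenine sulfate to the YPD at about 40 to 100 mg/L. This is mainly worthwhile for fluorescence microscopy, because the pigment makes the vacuoles autofluorescent.

Before you finish clearing out, you could save a plate of each strain for the class, since the pair makes a nice demonstration of a mutation you can see by eye.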